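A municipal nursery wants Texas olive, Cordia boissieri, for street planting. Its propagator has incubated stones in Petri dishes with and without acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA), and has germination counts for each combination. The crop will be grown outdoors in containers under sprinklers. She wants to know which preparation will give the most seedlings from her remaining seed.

Each seed succeeds or fails, so for treatment t in setting s, the count is Binomial(n, p), with

logit(p) = a + b(t) + c(s) + d(t,s).

Take dishes as the reference, where c and d vanish. Dishes then rank b, but containers rank b + d. Adopting the dish winner assumes that d is small, which no amount of dish replication can establish.

Here d can reverse the order. Irrigation may leach GA unless scarification lets it in, and IBA may foster mold only in wet dishes. Those mechanisms are untested, and the evidence comes from one site.

It follows that dish losers need container data too. Sow about 70 stones each as untreated, each single treatment, acid plus GA, and all three, with normal soil and watering. Acid degrades hormones, so begin with 95% sulfuric acid for 120 minutes, using acid protection, then neutralize, wash and dry. Soak in 100 mg/L GA for 24 hours, drain, dry, and finish with 3% IBA powder. Count live seedlings for at least two months, fit the model, and choose the highest container p.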